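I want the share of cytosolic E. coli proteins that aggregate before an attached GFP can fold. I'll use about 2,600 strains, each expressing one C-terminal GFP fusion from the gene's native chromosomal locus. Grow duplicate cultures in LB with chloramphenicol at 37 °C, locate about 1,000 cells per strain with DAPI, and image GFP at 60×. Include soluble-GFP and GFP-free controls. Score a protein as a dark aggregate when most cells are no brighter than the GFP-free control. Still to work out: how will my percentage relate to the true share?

Darkness indicates aggregation only if the fusion would otherwise be bright enough to see. At native loci, many genes are nearly silent in LB or yield only a few to tens of molecules per cell, which ordinary imaging will lose in autofluorescence. Degraded fusions will also look dark. Such strains could easily number in the hundreds, whereas few proteins should aggregate almost completely at their normal levels. Neither control separates these causes, and counting more cells won't help. Dark strains need anti-GFP blots of soluble and pellet fractions, with only those showing insoluble fusion scored as aggregates.

As planned, the percentage will greatly overestimate the true share and mostly reflect low abundance.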